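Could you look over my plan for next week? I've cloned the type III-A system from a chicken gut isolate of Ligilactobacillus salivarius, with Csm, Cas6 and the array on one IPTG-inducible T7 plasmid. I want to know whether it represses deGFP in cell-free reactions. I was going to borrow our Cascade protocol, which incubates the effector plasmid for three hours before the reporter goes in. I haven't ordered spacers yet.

Drop the three-hour incubation and put every plasmid in at the start. The wait improves Cascade repression, but it can make an active Csm complex appear dead. Csm might struggle to keep up with new transcripts in aging extract, whereas Cascade can simply stay bound to DNA, but that idea is untested.

1. Order several spacers whose crRNAs are complementary to early parts of the deGFP transcript, as a late site can miss real activity. Avoid anti-tags, the target flanks that pair with the crRNA's repeat-derived tag and block Cas10 activation. These design preferences are provisional, which is a reason to try several sites.
2. Add a nontargeting guide as your reference and a template-strand guide to check RNA specificity.
3. Assemble 12 µL reactions containing mix, 1 nM Csm plasmid, 0.5 nM reporter, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG. Prepare mix alone as a blank.
4. Load two 5 µL wells per reaction, begin reading at once, and continue for 16 hours at 29°C.
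5. From the endpoints, compute relative expression as (targeting − blank)/(nontargeting − blank). Do three independent experiments and compare conditions with Welch's t-test. Look for targeting values below one and a template-strand value close to one.
6. If nothing represses, leave the question open and try other early sites. You could also express a mature crRNA to bypass Cas6, though the benefit is unproven.

The timing advice has a small evidence base, and a shorter wait or replenished mix might behave differently. Before bringing back any incubation, compare it with simultaneous addition using a working guide and a separate nontargeting control for each schedule.

Report a positive result as cell-free repression. It won't tell you whether RNA cleavage or Cas10 DNA cleavage is responsible, or whether the system operates in your isolate.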